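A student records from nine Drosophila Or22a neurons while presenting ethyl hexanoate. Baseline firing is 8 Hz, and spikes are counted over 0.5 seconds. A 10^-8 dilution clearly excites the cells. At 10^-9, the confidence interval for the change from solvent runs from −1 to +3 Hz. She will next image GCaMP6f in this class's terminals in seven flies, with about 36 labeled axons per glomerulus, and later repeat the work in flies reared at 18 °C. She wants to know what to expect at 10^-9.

**1. What should she predict?**

A small but detectable calcium response is likely. Predicting nothing would treat the spike result as zero, although it allows up to 3 Hz and the next dose clearly works. Her electrode average contains nine neurons, whereas imaging pools 36 on every trial in every fly. That gain can outweigh optical noise.

**2. How can she check the prediction?**

Poisson noise is σ = √(8/0.5) = 4 Hz. For a plausible increase Δr of 1.5 Hz, d′ = Δr√N/σ is about 0.4 for one neuron and 2.3 for 36. Correlated firing and imaging noise reduce this, and direct evidence for the advantage is narrow, so she should bracket the dose herself. She should measure ΔF/F over all labeled terminals together, average repeats per fly, and require a signal that exceeds solvent and rises with concentration.

**3. Would larger signals after cool rearing demonstrate more sensitive receptors?**

No. Cool development can increase terminal calcium without detectably altering firing, probably through more and larger synapses. She needs spike dose-response curves from both rearing groups.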